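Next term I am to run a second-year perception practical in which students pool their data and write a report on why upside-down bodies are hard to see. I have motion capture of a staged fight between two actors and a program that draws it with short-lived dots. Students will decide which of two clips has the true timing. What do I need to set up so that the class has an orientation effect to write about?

Each threshold in the class spreadsheet will come from sliding joint trajectories in time until a student can pick the untouched clip on 75 percent of trials. What I slide decides what the class finds. Moving whole limbs against each other would be easy to explain, but with these fighters it gives similar thresholds upright and inverted. Students might then conclude that orientation is irrelevant to seeing bodies. Putting the joints of each limb out of step makes the threshold about twice as high upside down.

For the program, that means no heads, three random limbs per actor and three joints per limb. It should draw three random offsets and hand one to each joint of a limb in shuffled order. Clips will run for 1.5 seconds, with nine dots hopping among the 18 joints every 120 milliseconds. Both choices will always share an orientation.

Students will measure their threshold spread of offsets each way up and divide inverted by upright. Their ratios will vary but should average about two. I'll make within-limb offsets the fixed setting on every classroom computer.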